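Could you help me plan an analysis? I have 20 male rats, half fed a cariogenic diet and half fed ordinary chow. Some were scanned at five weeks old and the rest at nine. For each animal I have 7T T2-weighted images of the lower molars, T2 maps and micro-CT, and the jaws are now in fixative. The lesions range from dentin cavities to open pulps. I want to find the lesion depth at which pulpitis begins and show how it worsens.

A quick count of bright pulp horns would report pulpitis in almost every tooth, including those of your chow controls. Sound horns are normally bright and look similar under moderate caries. Ranking teeth by peak signal would also mislead you, since the peak barely changes before exposure and then falls. Your onset question needs histology, while MRI can help describe later progression.

1. Using micro-CT alone, classify teeth as sound or as having lesions reaching middle-third dentin, inner-third dentin or pulp. Analyze the five-week animals separately because their apices may be open.

2. Set aside some sound teeth for testing. Use the others to outline normal horn brightness at each age.

3. Give most of your effort to reading extent across adjacent slices. Brightness limited to the horn is indistinguishable from normal. Wider coronal brightness suggests spreading inflammation, usually beneath inner-third lesions. A dark zone at an exposure suggests severe inflammation and must not be scored as recovery.

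4. Divide maximum pulp intensity beneath the lesion by maximum deep masseter intensity in that slice. Maxima resist the stray dentin that lowers a mean. Draw the region tightly so that bright neighboring pulp cannot mask darkening, and confirm on your T2 maps that muscle is stable across animals and ages.

5. If you want a number for spread, calculate the fraction of coronal pulp above a muscle-normalized threshold. Take the threshold and normal range from sound controls, and label the measure unvalidated.

6. Verify that the reserved sound teeth score negative, then stain matched sections. Expect CD43- and CD68-positive cells to be absent from sound horns, sparse under moderate lesions, more widespread as brightness extends, and concentrated in dark zones. Expect MMP9 only in the dark zones of exposed pulps.

Sensitivity and specificity are unknown, so report how well your MRI readings agree with those sections.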